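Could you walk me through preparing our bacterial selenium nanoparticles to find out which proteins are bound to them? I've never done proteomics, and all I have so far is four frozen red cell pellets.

I'd purify the particles, run their proteins briefly into a gel, and let a proteomics facility do the digestion and LC-MS/MS. Contact them first about buffers and your strain's protein database. If the pellets are independent cultures, practice on one and keep three as replicates.

Thaw each on ice in about 5 mL of 50 mM Tris, 150 mM NaCl, pH 7.5, with protease inhibitors. For Gram-positive cells, add 1 mg/mL lysozyme for 30 minutes. Sonicate on ice in pulses, for about five minutes total, then clear intact cells at 1,500 g for five minutes.

Mix the red supernatant with half a volume of octanol, spin at 2,000 g for five minutes and refrigerate overnight. Debris collects at the interface while the particles settle below. Collect them and wash three times in buffer at 10,000 g for ten minutes, saving the last wash. A sucrose cushion is a gentler alternative if weakly bound proteins matter.

Heat the particles in reducing SDS sample buffer at 95 °C for ten minutes, spin, and run roughly 10–20 µg of protein 1 cm into a gel. Stain with Coomassie and submit the whole stained region, wearing gloves to limit keratin.

Also submit the starting lysate, the last wash and, ideally, a mock preparation from selenium-free cells. Proteins stick to particles during lysis, so look for enrichment over these controls, and treat hits as candidates for binding inside the cell.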